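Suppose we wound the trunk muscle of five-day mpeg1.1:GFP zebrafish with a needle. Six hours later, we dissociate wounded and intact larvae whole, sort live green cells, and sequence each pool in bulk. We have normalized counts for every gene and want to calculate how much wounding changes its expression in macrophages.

Begin with what admits a cell to the tube: an active *mpeg1.1* promoter. Metaphocytes, dendritic-like cells, NK-like cells and neutrophils already meet that condition at this age, so they survive autofluorescence gating.

Lysis then pools everyone's RNA. If these cells contribute a share f, with expression C against the macrophages' M, the library reports

B = (1 − f)M + fC.

Take a hypothetical gene with C = 50M. At f = 0.1, B = 5.9M. If wounding raises f to 0.2, B = 10.8M. Expression seems nearly to double although no cell has altered it.

B alone cannot separate M from f and C, and GFP reanalysis cannot supply f. Recovering M therefore requires independent information about identity.

One route drives f toward zero. Require a second reporter, such as red *mfap4*, and exclude labeled neutrophils. Success is not assured, especially for dendritic-like cells, so confirm marker depletion by qPCR and count leftover contaminants by in situ hybridization. The other route estimates M directly: sequence single cells, identify macrophages, and sum their counts per biological replicate.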